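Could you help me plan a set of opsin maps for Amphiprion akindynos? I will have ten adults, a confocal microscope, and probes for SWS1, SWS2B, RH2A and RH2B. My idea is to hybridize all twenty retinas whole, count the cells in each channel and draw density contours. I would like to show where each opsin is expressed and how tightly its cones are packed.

Contours drawn straight from those counts would probably show too few cones and exaggerate the differences between your fish. That is the general tendency of hybridized wholemounts relative to morphological counts in this species, although how far they fall short, and why, remain to be worked out.

Divide the eyes instead. Fix one from each adult and mount its retina without hybridization. Count single and double cones by shape across a grid, divide by the sampled area, and draw your contours from those values.

Hybridize the remaining retinas to assign opsins to cells. SWS1 occupies all single cones, so it takes the single cone map. RH2A and RH2B sit in opposite halves of nearly all double cones, so each takes the double cone map.

SWS2B needs its own label, because it is restricted to some single cones in a small temporal patch. Plot those cells in several animals and look for a common position. Present that panel as a map of location, and use the unhybridized eyes for your density figures.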